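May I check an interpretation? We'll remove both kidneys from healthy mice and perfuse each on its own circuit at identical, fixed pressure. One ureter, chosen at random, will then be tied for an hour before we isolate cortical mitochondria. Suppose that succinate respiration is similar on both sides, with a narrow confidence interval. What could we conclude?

You're judging one organ by its partner, which hides an effect whenever the intervention alters both. In a living mouse obstructed for 14 days, the opposite kidney's mitochondria can be substantially impaired, so similarity is ambiguous without sham-operated animals.

That requires some route between the kidneys, such as shared blood or a transferred filtration load. Yours are on separate circuits before the tie goes on, so it cannot influence the control.

Read the paired result in the ordinary way. If the interval excludes a difference that you'd care about, conclude that an hour of ligation has no meaningful effect on succinate respiration in this perfused preparation.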